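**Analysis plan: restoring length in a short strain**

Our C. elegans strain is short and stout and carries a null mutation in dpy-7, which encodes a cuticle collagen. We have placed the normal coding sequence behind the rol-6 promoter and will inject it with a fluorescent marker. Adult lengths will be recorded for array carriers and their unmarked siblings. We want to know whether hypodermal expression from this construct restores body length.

The usual first choice is a collagen promoter tested by itself, and that is appropriate here. It becomes risky when the product is a Smad, because rol-6 and dpy-7 promoters can then fail to restore length despite hypodermal activity, perhaps because their output cycles with molts. In that case, one would start with elt-3 and test combinations with pharyngeal drivers before excluding the tissue. Even that preference rests on mixed reports and needs a direct comparison in one's own strain.

Our gene encodes a cuticle collagen, which is normally made in step with molting. We will therefore use the rol-6 construct as built.

We will establish several lines from fluorescent larvae, alongside native-promoter controls. Synchronized animals will grow at 20°C and be measured at 96 hours after egg laying, then at roughly 120 hours, when all are laying. Each line's gain will be reported as 100 × (carrier mean / sibling mean − 1). Consistent gains approaching those of the controls will be read as successful hypodermal rescue.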